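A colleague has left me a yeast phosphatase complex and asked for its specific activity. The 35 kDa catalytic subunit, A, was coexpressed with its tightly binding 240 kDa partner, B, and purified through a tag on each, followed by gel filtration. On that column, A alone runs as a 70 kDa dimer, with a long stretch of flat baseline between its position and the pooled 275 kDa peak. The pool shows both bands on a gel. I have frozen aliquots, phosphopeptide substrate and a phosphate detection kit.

The fact that A dimerizes makes me pause. When a strong homodimer competes with a weak heterodimer of similar size, both can end up in the final peak despite purification on each tag. EGFR/HER2 has that problem, and its bulk rate cannot be assigned until the proportions are known.

For that to happen, though, the two dimers have to travel together. Ours are 70 and 275 kDa, and this very column separates them completely. Any AA that got through the resins went into other tubes. B also holds A tightly, so I am not dealing with a reluctant pair forced together. I can treat the pool as AB and run a standard assay.

1. I will thaw an aliquot, spin it and measure its protein concentration. I want a fresh value because losses on freezing would make the enzyme look slower than it is.

2. I will prepare phosphate standards in the reaction buffer, along with blanks lacking enzyme or substrate. Stray phosphate is the likeliest source of false signal with this kit.

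3. I will try a few enzyme dilutions and pick one that keeps the readings within the standards while using less than about a tenth of the peptide.

4. At a fixed temperature and saturating substrate, I will collect replicate time courses, subtract the blanks and fit the initial slopes.

5. I will divide micromoles of phosphate released per minute by milligrams of complex in the reaction to get the specific activity. For turnover per second, I will multiply that by 275 milligrams per micromole and divide by 60.

I will send my colleague the mean, its spread and the assay conditions, labeled as the activity of the AB complex. The aliquots and kit I already have are enough to finish the job.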